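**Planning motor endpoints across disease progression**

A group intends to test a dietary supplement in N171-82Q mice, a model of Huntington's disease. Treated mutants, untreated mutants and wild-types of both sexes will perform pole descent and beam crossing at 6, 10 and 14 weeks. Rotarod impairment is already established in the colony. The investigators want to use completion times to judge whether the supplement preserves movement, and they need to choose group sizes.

Begin by predicting the untreated phenotype for each age and task. N171-82Q mice can descend faster than wild-types at 6 and 10 weeks despite rotarod deficits, whereas males may be slower by 14 weeks. BACHD mice can remain faster from 2 to 12 months. Sliding, poor braking and escape urgency are candidate causes, all untested. Scoring every shorter time as improvement could therefore reverse the verdict on the supplement, and averaging across ages could erase the phenotype.

These directions rest on one laboratory's work, and other reports are mixed. Pilot the local apparatus with the intended retesting schedule, and keep tests two-sided.

Define rescue as a shift toward age-matched wild-types, even when that means slowing down. Choose a more interpretable primary endpoint from rotarod performance, beam slips, climbing frequency or grip strength divided by body weight. Then collect times as supporting evidence.

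1. Set each mouse head-up on a rough pole 80 cm long and 15 mm wide. Give a training day, followed the next day by five trials spaced at least 30 minutes apart.
2. Film the trials and score starting latency, turning time and total time separately. Tally slides, falls and beam slips.
3. Average the four shortest trials, then reanalyze using only controlled descents, because the shortest may be slides. Report each genotype's exclusions.
4. Repeat the analysis with mutants whose weight lies within two standard deviations of the wild-type mean.
5. Read times alongside the other motor measures. Speed accompanied by extra errors is no evidence of preserved coordination.

For 80% power at a two-sided alpha of 0.05, allow n = 16σ²/(fΔ)² per group. Here σ is the pilot standard deviation, Δ is the genotype gap and f is the fraction rescued, each estimated by sex. Detecting half rescue of a two-standard-deviation gap takes about 16 mice per group.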